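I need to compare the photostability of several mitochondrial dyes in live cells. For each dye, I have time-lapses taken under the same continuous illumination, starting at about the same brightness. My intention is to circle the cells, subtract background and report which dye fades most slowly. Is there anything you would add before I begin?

Yes, add a measurement restricted to mitochondria, and let it decide the order. Dyes such as MitoTracker Red can leave light-damaged mitochondria and collect in the endoplasmic reticulum (ER). Background subtraction leaves this fluorescence untouched, so a cell can stay bright, or even brighten, while its useful staining disappears.

Segment a lightly smoothed duplicate with a fresh automatic threshold at each time point, applying one rule to all dyes. A constant cutoff would drop fading pixels and hide loss. If the masks start admitting ER or missing dim mitochondria, stop there or segment an independent mitochondrial marker.

From the original pixels, take the mitochondrial and whole-cell means, subtract background, and divide each by its first value. Plot them together. A higher whole-cell curve suggests relocation, which an ER marker can confirm. Report when mitochondrial signal reaches 80% and where it finishes.

Keep two further scores: background-corrected cytoplasmic intensity outside a slightly enlarged mask divided by corrected mitochondrial intensity, and frames until mitochondria reach 125% of their initial width.

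This recipe lacks formal validation, so repeat it with slightly different thresholds.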